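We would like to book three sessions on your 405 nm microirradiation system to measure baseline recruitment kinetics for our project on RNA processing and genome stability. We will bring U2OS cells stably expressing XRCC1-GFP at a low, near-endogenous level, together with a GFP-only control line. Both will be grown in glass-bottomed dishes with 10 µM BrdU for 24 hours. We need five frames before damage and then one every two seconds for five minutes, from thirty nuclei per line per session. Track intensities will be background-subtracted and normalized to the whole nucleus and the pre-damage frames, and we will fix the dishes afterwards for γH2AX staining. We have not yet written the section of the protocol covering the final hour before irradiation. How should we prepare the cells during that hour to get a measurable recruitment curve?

Your cells will already be sensitized when that hour begins. A day in 10 µM BrdU should label most cycling U2OS cells, and 405 nm irradiation of that DNA produces the single-strand breaks that recruit XRCC1. I would expect a track within seconds and a peak within roughly a minute or two, which your imaging schedule covers. Low expression does not worry me much, because a small free pool tends to help the track stand out.

The tempting addition is a short Hoechst incubation, but I think it would make your curve harder to trust. Strong violet illumination can convert Hoechst into forms that emit in the GFP channel. That signal would appear exactly along the track, so neither background subtraction nor whole-nucleus normalization would remove it, and it could be substantial beside dim XRCC1-GFP. Your GFP-only line could expose it, but you would still have contaminated curves. Hoechst on top of BrdU also risks much heavier damage, and its binding to DNA can disturb transcription and topoisomerase activity, which matters for a baseline in an RNA processing project. You do not need it to find nuclei, since the GFP will guide you.

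I also wonder what could conceal real recruitment. The laser will bleach some GFP in the track, but the GFP-only line will show roughly how large that dip is. Ordinary medium adds green background, largely from riboflavin, so a low-fluorescence formulation should help. Cooling or drifting pH could slow recruitment, and a dish that is still warming will drift out of focus. The γH2AX stain would confirm damage in all those cases without telling us that the kinetics were distorted.

I am fairly confident that BrdU alone will give you a measurable curve. About an hour before irradiation, replace the BrdU medium with prewarmed, low-fluorescence imaging medium without phenol red, containing your usual serum. Let each dish settle on the stage at 37°C with 5% CO₂ for the last twenty minutes, protected from light, and add no Hoechst or other sensitizer.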